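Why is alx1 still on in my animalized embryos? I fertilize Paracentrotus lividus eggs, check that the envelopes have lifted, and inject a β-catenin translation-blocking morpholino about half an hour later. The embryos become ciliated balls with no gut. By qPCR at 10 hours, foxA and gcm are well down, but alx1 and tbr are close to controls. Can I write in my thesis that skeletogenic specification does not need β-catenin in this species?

Best answer: No. Repeat the experiment by injecting unfertilized eggs and adding sperm afterward.

Fertilization sets off a burst of β-catenin translation, and a morpholino leaves finished protein alone. In P. lividus, about 20 minutes of production is enough to activate skeletogenic genes at roughly control qPCR levels. Those genes do need β-catenin, but yours probably had their supply before the needle went in. Endoderm and non-skeletogenic mesoderm need hours of production, which explains your low foxA and gcm.

Split one female's eggs into controls, a group injected before fertilization, and a group injected on your present schedule. Measure the same genes at about 10 and 15 hours. Expect alx1 and tbr to be lost only in the group injected as eggs. Both knockdowns will be animalized, so appearance cannot tell them apart. Add a tbr in situ, since a late block can leave fewer, scattered positive cells stuck in the epithelium.

The 20-minute figure rests on limited work with light-released morpholino. Applying it to injection is an inference, which your sibling groups will check.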